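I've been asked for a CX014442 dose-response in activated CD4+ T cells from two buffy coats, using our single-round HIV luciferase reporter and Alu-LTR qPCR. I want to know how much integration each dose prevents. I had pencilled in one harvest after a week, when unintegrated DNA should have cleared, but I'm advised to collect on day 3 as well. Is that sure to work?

If I only wait, the drug will look weaker. Untreated copies drop sharply between days 3 and 7, while copies hold above the IC50, so my reference shrinks. Will two harvests reveal that? Yes, provided the signals clear background. Nobody has compared the days for accuracy, though, so day 3 is a working estimate. I'll normalize to CCR5, subtract background using uninfected and no-Alu controls, and divide day 7 by day 3 in replicates of vehicle and every dose. I'll report both curves and take inhibition from day 3.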